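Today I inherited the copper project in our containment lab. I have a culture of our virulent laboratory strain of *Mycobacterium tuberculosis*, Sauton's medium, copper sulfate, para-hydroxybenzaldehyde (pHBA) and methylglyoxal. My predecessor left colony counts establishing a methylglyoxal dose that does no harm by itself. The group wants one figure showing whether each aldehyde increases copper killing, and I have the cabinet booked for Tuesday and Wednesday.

My first thought was to add both aldehydes on Tuesday, giving them time to damage copper defenses, and to expect fewer survivors from both. That is wrong for methylglyoxal. It protects when given beforehand and increases killing when it arrives with copper. pHBA runs the other way, increasing killing when given 24 hours early and apparently reducing it when given simultaneously. Either single schedule could cost me a sensitizer, even though both compounds seem to interfere with copper binding by MymT.

On Tuesday, I will wash and declump the cells, bring them to an OD580 of 0.08 in Sauton's and load about 200 µL per well. Only the pHBA wells get their aldehyde, at 1.2 mM.

On Wednesday, 24 hours later, I will add CuSO4, and the methylglyoxal wells will get their harmless dose, freshly diluted, at the same time. I need a copper series around 30 µM in every run because the dose giving partial killing moves. Each schedule gets untreated, copper-only and aldehyde-only wells that have sat equally long in the medium.

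After 10 days at 37°C, I will plate everything from undiluted through about 10⁻⁶. Plating only for heavy killing could leave protected samples uncountable.

For each schedule and copper level, I will plot I = log10(combination / aldehyde only) − log10(copper only / untreated). Points below zero mean sensitization, and points above it mean protection. Empty plates become bounds. I must confirm that the aldehydes alone leave counts unchanged, that copper alone leaves enough colonies to count and that the sign holds in independent repeats.

The legend will state each timing. If either compound fails, or we change strain or medium, I will run both schedules together before judging it. I have no firm size for the protective effects, and induced defenses are only a guess at why early methylglyoxal protects. The figure will make no claim about infection.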